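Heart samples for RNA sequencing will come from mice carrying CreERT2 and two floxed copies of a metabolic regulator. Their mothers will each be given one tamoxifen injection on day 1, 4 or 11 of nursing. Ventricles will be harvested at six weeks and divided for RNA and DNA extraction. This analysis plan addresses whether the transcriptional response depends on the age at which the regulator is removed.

Before sequencing, we will establish how much of the target gene each schedule removes. A weak expression response could otherwise be mistaken for biology when few cells have recombined. Neither a shared dose nor a body-weight correction protects against this. In kidney, measured Pkd1 loss after dosing through milk can dwindle from tens of percent in newborns to about 1% after week one. Support for that pattern is limited and does not extend to heart, so our own tissue must supply the calibration.

For several litters per induction day, digital PCR will count one site between the loxP sites and one beyond them. With their ratio R normalized to the wild-type value R0, deletion in these homozygotes is 100 × (1 − R/R0) percent.

This estimate may be low if the excised segment persists as a circle. All ages will therefore also be tested for the recombined junction, against standards of known deleted fraction and uninduced controls. Day 11 samples will get enough wells to yield 100 positives at 1% deletion, with more added if needed. Expression differences will be ascribed to age only between groups with similar confirmed deletion.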